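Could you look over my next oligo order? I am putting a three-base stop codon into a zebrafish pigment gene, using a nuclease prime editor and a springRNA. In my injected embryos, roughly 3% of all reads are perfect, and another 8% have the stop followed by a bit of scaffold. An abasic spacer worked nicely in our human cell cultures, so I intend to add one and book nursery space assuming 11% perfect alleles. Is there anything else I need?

Budget for 3% with that guide. The spacer should remove much of the scaffold class, but in embryos those alleles are not detectably converted into perfect ones. The evidence spans few loci and leaves room for a small gain, but it does not support adding your two percentages together.

The change likely to multiply your perfect alleles severalfold is a short homology arm, which probably aligns the junction that end joining now seals haphazardly.

1. Order an end-protected pegRNA. Follow its scaffold with the reverse complement of about 13 bases immediately downstream of the cut on the PAM strand, then the reverse complement of your stop codon, then a 10–13 nt primer-binding site.
2. Inject it with editor mRNA at the one-cell stage, give siblings your current guide, and keep both groups at 32°C.
3. Sequence around ten single embryos per group.
4. Book space according to perfect reads over total reads. Leaving out unedited reads would flatter any guide that merely makes fewer byproducts.
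5. Sequence the adults' offspring to establish transmission.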